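A microbiologist profiling food by the gyrB gene would reasonably treat reads from another gene as contamination. However, the same primers amplify its relative parE, which supplies most reads for many species. Filtering these out tilts the community toward the other bacteria.

A biochemist likewise expects crosslinking to improve the capture of protein complexes. Yet ordinary doses of the crosslinker DSP drive most of an FMRP protein fragment into the discarded pellet, probably as large networks. Both apparent improvements selectively remove the thing being sought.

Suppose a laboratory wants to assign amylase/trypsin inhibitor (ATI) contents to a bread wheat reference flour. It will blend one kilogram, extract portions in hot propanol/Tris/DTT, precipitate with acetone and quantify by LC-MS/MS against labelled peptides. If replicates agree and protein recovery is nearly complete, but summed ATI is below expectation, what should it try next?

The apparent improvement here is a solvent strong enough to dissolve gluten. Residue and acetone waste, like the filtered reads and the pellet, may contain target, and labelled peptides cannot correct for that. The reference value would be reproducibly low.

The next attempt should be milder. Ammonium bicarbonate can recover more ATI, chiefly 0.19, 0.53 and the inhibitor WASI, although the mechanism is unsettled and results vary among laboratories. Extract 50 mg twice for 30 minutes at room temperature with 0.5 mL of 50 mM bicarbonate, pH 7.8, and dry the combined extracts. Compare individual ATIs from replicates of both procedures before assigning values.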